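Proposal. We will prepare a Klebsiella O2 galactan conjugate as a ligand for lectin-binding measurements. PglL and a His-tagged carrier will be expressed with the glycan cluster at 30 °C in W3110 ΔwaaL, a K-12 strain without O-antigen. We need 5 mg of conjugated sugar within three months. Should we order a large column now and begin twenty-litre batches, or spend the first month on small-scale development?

Review. The paragraph treats a workhorse strain as an empty container for an imported pathway. Such strains have biochemistry of their own, and its effects tend to be assigned to whatever was added. Kinase substrates made in E. coli, for example, can already bear phosphate, probably from the host, which is then counted as the kinase's work.

In W3110, the overlooked contribution comes from the remains of its O-antigen cluster. Here the error would run downward: you would take scarce conjugate for an inherent limit of PglL, and buy equipment to compensate.

I favour the small-scale month, spent on the host. Even in a waaL mutant, the residual genes can suppress glycosylation. For your enzyme and glycan, deleting wbbH through wbbL can lift conversion from around 10% to around 90%, and sugar yield roughly twelvefold. Not every system needs this, so first quantify modified and unmodified carrier on an unsaturated blot. If conversion is poor, remove the five genes, retaining wecA, and test the strains side by side. Order the column only once you have a purified pilot yield from the final host.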